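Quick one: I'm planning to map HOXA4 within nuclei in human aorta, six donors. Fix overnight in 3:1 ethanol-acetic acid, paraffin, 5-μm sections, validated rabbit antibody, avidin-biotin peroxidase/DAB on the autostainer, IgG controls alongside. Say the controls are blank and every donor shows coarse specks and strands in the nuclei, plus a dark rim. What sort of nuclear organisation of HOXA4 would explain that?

Let's start with what we need from the fixative. To read a pattern inside a nucleus, we need proteins held where they were in life, which cross-linking does reasonably well. Ethanol-acetic acid suits chromosome preparations and general histology, and it works by coagulation. It precipitates chromatin and nucleoplasm into clumps and threads, deposits material against the nuclear envelope, and can extract some basic proteins.

Now suppose we begin with perfectly diffuse HOXA4. Whatever remains ends up on that precipitate, giving us specks, strands and a rim. The distortion is as large as the features we want to map, and DAB deposition coarsens it further.

Do our controls help? Blank IgG sections argue against background from endogenous biotin or peroxidase, but a specific antibody will faithfully stain displaced protein. All six donors would share the same artefact.

So we most likely have a fixation pattern. We can report nuclear HOXA4 and identify the positive cells, but we cannot infer nuclear bodies or lamina association. To map it, we should fix fresh, thin pieces promptly in buffered formaldehyde and use confocal immunofluorescence with DNA and lamin stains, comparing against matched ethanol-acetic acid pieces. An unrelated, normally diffuse nuclear protein showing the same coarse pattern in those pieces would confirm the artefact.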